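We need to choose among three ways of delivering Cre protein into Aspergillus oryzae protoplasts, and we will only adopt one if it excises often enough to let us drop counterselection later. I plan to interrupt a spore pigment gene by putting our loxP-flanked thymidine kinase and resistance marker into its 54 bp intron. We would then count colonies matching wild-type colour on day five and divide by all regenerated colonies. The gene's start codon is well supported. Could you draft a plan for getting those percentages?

Change the reporter before comparing delivery methods. Your percentage assumes that excision restores normal colour. Cre leaves one loxP site, and in a 54 bp intron this can leave the gene substantially impaired even if the splice signals are all retained. Excisants could be pale on day five and be counted as failures, leading you to reject a delivery method that works well.

First, join the homology arms about 7 bp upstream of the start codon without deleting anything. The cassette can abolish colour there too, and its remnant is more likely to allow nearly full recovery. This matters more than any adjustment to the counting.

Second, draw the final allele. The loxP sites must be direct repeats, and the scar, meaning 34 bp plus outside cloning sequence, should be as short as possible and contain no new start codon. Purify a properly targeted transformant and confirm that it lacks pigment.

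Third, obtain reference excisants by treating protoplasts with Cre and selecting on fluorodeoxyuridine. About 60 µg/L is a starting concentration to test in your strain. Include a sample without Cre to reveal background resistance.

Fourth, genotype using a primer on each side and a third within the cassette. Accept isolates showing only a product of wild-type length plus scar. This excludes surviving wild-type nuclei, and an additional cassette band warns of mixed nuclei.

Fifth, grow several accepted isolates alongside wild type and the disrupted parent from equal inocula. Set the counting day and colour threshold from their onset and depth of colour. Do not skip this, because the placement advice has thin support, labs have had mixed outcomes, and upstream scars may have some effect.

Finally, run each delivery method without counterselection. Calculate 100 × colonies passing the threshold ÷ all regenerated colonies, and genotype a sample of both coloured and uncoloured colonies to verify the scoring.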